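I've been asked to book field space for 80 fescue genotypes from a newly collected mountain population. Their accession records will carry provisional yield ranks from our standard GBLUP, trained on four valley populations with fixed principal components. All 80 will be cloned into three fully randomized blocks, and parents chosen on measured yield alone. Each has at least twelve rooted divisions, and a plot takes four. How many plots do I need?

Running short of planting stock is the obvious fear, but twelve divisions cover three plots.

I do notice a structure-corrected model reaching into a population it wasn't trained on. That can scramble the order within the newcomer, probably because unshrunk slopes extrapolate poorly. Experience differs among labs, so if these ranks were choosing entries, I'd default to an intercept alone and check it against our model with whole populations held out.

But a bad rank can only hurt this trial if something depends on it. Every genotype goes in, replication is equal, positions are random, and harvest weights decide the parents. Even an exactly reversed list would give the same field plan and the same selections.

I'll leave the standard run alone and book 240 plots, in three blocks of 80.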